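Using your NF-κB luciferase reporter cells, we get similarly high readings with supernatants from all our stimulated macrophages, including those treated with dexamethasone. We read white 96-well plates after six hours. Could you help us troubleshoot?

My best bet is that the supernatants are saturating the reporter, since dexamethasone can cut cytokine output substantially and still leave enough for a maximal response. Try threefold dilutions from 1:3 to about 1:2,000, alongside a TNF curve of 0.01–30 ng/ml, and compare samples where the stimulated control gives roughly half the maximum. Six hours is fine.

You can check the other likely causes on the same plate:

- Your stimulus may be carrying over and activating the reporter directly. Test medium containing it that has been incubated without macrophages. If that reads high, stimulate for one to two hours, wash well and collect in fresh medium, keeping dexamethasone present.
- The reader may be saturating. If bright wells give almost identical counts near its limit, lower the gain and reread.
- The reporter background may be high. If plain medium also reads high, use a fresh, subconfluent culture. If unstimulated macrophage supernatant is high but plain medium isn't, check the macrophage cultures for endotoxin and mycoplasma.

If the dilution curves still overlap, measure TNF in the same supernatants by ELISA. No drop points to the dexamethasone treatment, so try fresh stock at 100 nM, added an hour before stimulation. A clear drop suggests that something else, such as IL-1 or residual stimulus, is driving the reporter.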